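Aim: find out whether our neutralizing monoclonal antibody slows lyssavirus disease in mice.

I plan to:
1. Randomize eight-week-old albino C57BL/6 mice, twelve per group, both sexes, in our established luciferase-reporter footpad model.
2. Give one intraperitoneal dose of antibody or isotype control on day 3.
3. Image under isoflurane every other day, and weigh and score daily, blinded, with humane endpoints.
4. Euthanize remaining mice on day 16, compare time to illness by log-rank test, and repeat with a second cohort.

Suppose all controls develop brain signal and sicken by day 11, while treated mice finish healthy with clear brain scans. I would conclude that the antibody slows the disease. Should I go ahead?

The claim we need to support is that the antibody slows disease, so let's ask what else could produce healthy treated mice alongside uniformly sick controls.

One possibility is that imaging misses infection. Skull and tissue absorb light, and a reporter virus can lose luciferase expression, so a clear scan does not establish a virus-free brain. That would matter if we were claiming clearance. Here the endpoint is time to illness, scored independently of the scans. The albino coat helps detection, and brain signal in every control shows that the reporter works in this model.

Next we might worry about stopping on day 16, since lyssavirus disease can emerge late as antibody wanes, though results on this differ between labs. Some treated mice might eventually sicken, but they would still have stayed well at least five days longer than the last control. The log-rank test handles them as censored observations, and later illness would still amount to a delay.

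What about treatment on day 3? The antibody may be intercepting virus before it reaches the brain, so we could not claim that it treats established encephalitis. However, blocking spread at the periphery is a legitimate way to slow disease. Failed footpad inoculations are also an implausible explanation, because they would have to fall in all twelve randomized treated mice and none of the controls. Both groups share the isoflurane and handling, while the isotype control covers nonspecific effects of injecting immunoglobulin.

None of these risks seriously threatens the conclusion as you have worded it, so go ahead as planned. If the result comes out as described and holds in the second cohort, I would be very confident that the antibody, given at this dose on day 3, slows disease in this model.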